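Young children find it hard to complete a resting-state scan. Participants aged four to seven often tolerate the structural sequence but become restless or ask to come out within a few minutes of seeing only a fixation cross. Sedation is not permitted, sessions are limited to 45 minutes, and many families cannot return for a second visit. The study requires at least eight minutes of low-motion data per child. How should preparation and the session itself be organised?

Replace the fixation cross with a calm film, rehearse beforehand, and collect the functional data early in short runs. Inscapes, an abstract animation designed for this purpose, is a good choice. Cartoons often hold the youngest children better but alter connectivity more, so use the same stimulus for everyone.

1. Send home a short video, scanner sounds and a game of lying still like a statue a week ahead.
2. On the day, spend 20 to 30 minutes in a mock scanner or play tunnel with movement feedback, followed by a toilet visit.
3. Allow ten minutes for settling, with snug padding, child-sized hearing protection and a screened parent within reach. Tape across the forehead helps children feel themselves move.
4. After the localiser, acquire four runs of about four minutes, with praise and a brief check between them.
5. Track motion live, with FIRMM if available, until you have eight minutes below a preset threshold, commonly 0.2 to 0.3 mm framewise displacement.
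6. Run the structural scan with a favourite cartoon, reserving ten minutes for a break or repeats.

Stop if a child is distressed, and give the prize regardless. If true rest is essential, use more runs of two to three minutes, separated by cartoons. Pilot with a few four-year-olds, and recruit perhaps 25 to 30 percent extra, weighted towards the youngest.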